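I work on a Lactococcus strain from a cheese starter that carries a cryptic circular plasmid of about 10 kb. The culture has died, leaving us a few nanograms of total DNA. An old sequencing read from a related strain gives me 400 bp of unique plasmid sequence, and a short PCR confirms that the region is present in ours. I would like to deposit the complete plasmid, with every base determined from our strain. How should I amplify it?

Most people would try back-to-back primers facing outward. That would put about 50 bases of the related strain's sequence into your deposit, because the oligos replace their binding sites.

Instead, point two nonoverlapping primers toward each other, with their 5′ ends about 130 bp apart. You might expect the short amplicon to take over, but PrimeSTAR GXL also makes the entire circle plus those 130 bp, nearly as efficiently as with outward primers. That product contains an internal copy of each site.

Per 10 µL, combine GXL buffer, 0.25 U enzyme, 200 µM dNTPs, 0.25 µM of each primer and about 0.5 ng DNA. After 30 seconds at 98°C, run 30 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.

Purify the upper band from 0.7% agarose, sequence it and assemble de novo. Trim terminal primers, merge the duplicated ends, and call each site from reads extending past that primer's 5′ end. Mismatch recovery there is inferred from geometry, so check it with a separate PCR from flanking sequence.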